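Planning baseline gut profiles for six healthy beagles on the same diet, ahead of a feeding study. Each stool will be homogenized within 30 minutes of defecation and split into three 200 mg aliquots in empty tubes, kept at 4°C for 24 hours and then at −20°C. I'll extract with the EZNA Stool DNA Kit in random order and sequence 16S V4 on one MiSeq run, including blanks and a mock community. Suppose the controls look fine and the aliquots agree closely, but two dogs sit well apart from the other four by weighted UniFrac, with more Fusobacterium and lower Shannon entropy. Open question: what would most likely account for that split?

The day in the fridge deserves a look, because aliquots stored alike could agree while sharing a bias. To cause this split, though, storage would have to shift abundant taxa substantially, and differently in two dogs. At 4°C, gut bacteria grow very little, Fusobacterium is a warm-growing anaerobe unlikely to bloom, and cells that die generally retain amplifiable DNA over 24 hours. Any shift should be small beside the usual differences between dogs.

A processing artefact is also unlikely, given the homogenization, randomized extraction, single run and clean controls. The kit may under-recover tough Gram-positive cells, but that applies to all six animals and would not readily create two groups.

The likeliest explanation is real variation between the dogs' gut communities. Fusobacterium is a normal, often abundant resident in healthy dogs and varies considerably even on a shared diet. A larger share of it reduces evenness, lowering Shannon entropy, and moves abundance-weighted UniFrac, so your three observations probably describe one underlying difference. It does not imply disease. Another stool or two from each dog would show whether the pattern persists. Use each dog as its own baseline, and put those two in different arms if the study has parallel groups.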